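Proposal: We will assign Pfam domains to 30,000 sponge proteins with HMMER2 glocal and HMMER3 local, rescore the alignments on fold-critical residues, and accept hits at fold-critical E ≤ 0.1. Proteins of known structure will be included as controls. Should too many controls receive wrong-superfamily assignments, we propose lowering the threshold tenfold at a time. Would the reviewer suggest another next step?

Review: Every step of this fallback holds two differently filtered populations to a common standard. Stronger initial filtering tends to leave better-scoring errors, and sliding a shared threshold does not remove that offset.

HMMER3's false hits look more significant after rescoring than HMMER2's, probably in part because it reports preselected fragments. By 1e-6 you would be rejecting about 99% of HMMER2's reported errors but only 90% of HMMER3's. Going further could needlessly sacrifice true HMMER2 hits.

I recommend two independently calibrated thresholds from the outset, since 0.1 is too generous for either program. Expect HMMER3's to be 100 to 1,000 times lower. Expand the controls to a broad SCOP set, tabulate the fraction of each program's reported wrong-superfamily hits passing each threshold, and select matching rates. Report counts as well, since HMMER2 tends to report more negatives, and validate both choices on held-out superfamilies.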